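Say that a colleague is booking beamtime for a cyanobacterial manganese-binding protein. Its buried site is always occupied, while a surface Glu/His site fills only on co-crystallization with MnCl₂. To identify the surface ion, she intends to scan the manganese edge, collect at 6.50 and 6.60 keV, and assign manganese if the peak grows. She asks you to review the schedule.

Both energies lie far below zinc's edge. Her schedule can confirm manganese, but a site filled this way may also contain unadded zinc, which she would miss. She should start with a fluorescence spectrum near 12 keV. If zinc shows, she should add about 9.60 and 9.70 keV on the same crystal, and bracket any other detected metal likewise. Both energies are needed because manganese scatters there too. With the maps on one scale, she should assign manganese alone if only its edge produces a jump, and a mixture if another does too.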